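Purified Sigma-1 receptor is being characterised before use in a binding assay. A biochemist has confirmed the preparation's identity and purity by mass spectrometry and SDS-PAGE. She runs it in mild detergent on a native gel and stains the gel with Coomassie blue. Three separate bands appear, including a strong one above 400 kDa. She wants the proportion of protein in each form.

The signal here comes from dye bound to purified protein. A high band is suspect on native immunoblots of heavily loaded RIPA lysate, where the antibody can recognise material that is also present in knockout cells. This experiment involves neither lysate nor antibody, so all three bands count.

Let band i contain a receptor mass mᵢ. Within the stain's linear range, its intensity after subtraction of local gel background is Iᵢ = kmᵢ. Because every band contains the same protein, k is approximately the same for each. Total receptor mass is therefore (I₁ + I₂ + I₃)/k. Dividing one band's mass by that total cancels k and gives its fraction:

fᵢ = Iᵢ/(I₁ + I₂ + I₃).

She should take an unsaturated image, integrate each band and apply this formula, including the highest band. Omitting it would discard real receptor and overstate the smaller forms. The results are mass fractions for this preparation under these gel conditions. They establish neither subunit numbers nor the distribution in living cells.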